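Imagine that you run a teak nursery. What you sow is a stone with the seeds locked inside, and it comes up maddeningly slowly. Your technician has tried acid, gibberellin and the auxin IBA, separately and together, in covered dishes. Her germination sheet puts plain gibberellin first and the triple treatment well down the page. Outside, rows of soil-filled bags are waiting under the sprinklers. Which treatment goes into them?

Most of you picked gibberellin, and you could end up with a yard of empty bags. Think about where the water goes. In a dish it stays put, and so does the hormone. In a bag it runs out of the bottom, and gibberellin may need a scarified wall to get inside in time. Meanwhile, auxin powder may stop encouraging mold once the soil can dry. Those explanations are still guesses, and we cannot assume that teak behaves this way, but with stony seed the order of merit can flip.

So let the bags decide before you abandon any step. Give about seventy stones to each of six treatments: nothing, each of the three agents alone, acid plus gibberellin, and the triple. Yes, include the one that lost.

Acid goes first, because it would destroy the hormones. Neutralize, rinse and dry, soak in gibberellin, dry again, and finish with the powder. Use your everyday soil and watering. Then wait two months or more, because emergence outdoors can lag by weeks. Compare the proportion of sown stones giving a live seedling with a binomial model, and you have your answer.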